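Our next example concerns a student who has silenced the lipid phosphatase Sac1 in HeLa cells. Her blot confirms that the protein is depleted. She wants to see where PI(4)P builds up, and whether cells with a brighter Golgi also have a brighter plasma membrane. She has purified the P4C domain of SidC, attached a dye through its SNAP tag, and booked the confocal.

She needs only one staining protocol. Separate detergents, digitonin for Golgi and saponin for plasma membrane, are an antibody requirement, and borrowing it would make her question unanswerable. Her probe shows both pools, plus endosomes, in the same cell.

She should fix with warm 4% paraformaldehyde and 0.2% glutaraldehyde, quench, and incubate on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Then she washes cold, post-fixes and measures all three compartments using markers. Since the evidence is mostly qualitative, she should verify each pool with PI4-kinase inhibitors.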